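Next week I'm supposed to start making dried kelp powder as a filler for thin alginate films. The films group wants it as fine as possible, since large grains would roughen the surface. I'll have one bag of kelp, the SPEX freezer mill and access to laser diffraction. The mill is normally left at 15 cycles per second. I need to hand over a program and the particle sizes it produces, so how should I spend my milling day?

I could leave the speed alone and keep adding minutes, but that only finds the limit at one rate. Dried ginseng in the SPEX 6875D is about twice as coarse at 15 cycles per second (CPS) as at 10, and tripling the grinding time doesn't repair it. Possibly the field reverses before the impactor completes its stroke, though the cause is unknown. Kelp needn't share ginseng's optimum, so I'll choose by measured size, which works whatever the mechanism.

First, I'll mix the bag and weigh eight equal loads, using the vial type and load I intend for production. Changing those later would mean comparing again.

Second, I'll run two loads each at 8, 10, 12 and 15 CPS, shuffling the order so that drift through the day doesn't favor one rate. Every load gets four 3-minute cycles, with 5 minutes to precool and 1 minute between cycles. That is about 20 minutes a run. I want all four rates because the optimum can be narrow. For ginseng, both 8 and 12 are at least half again as coarse as 10.

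Third, I'll size all eight powders with identical dispersion and instrument settings. My main figure is the surface-weighted mean, D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the volume fraction at diameter dᵢ. I'll also compare 90th-percentile diameters, since the coarse grains are what will show in a film.

Fourth, I'll set the difference between rates against the spread between repeats. If the finest rate beats 15 by more than that spread, I'll take it. If it doesn't, 15 stays.

Only then will I vary time, trying shorter and longer runs at the chosen rate and extending them while size is still dropping. The films group gets that rate, the shortest duration beyond which size stops falling, and both diameters for the resulting powder.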